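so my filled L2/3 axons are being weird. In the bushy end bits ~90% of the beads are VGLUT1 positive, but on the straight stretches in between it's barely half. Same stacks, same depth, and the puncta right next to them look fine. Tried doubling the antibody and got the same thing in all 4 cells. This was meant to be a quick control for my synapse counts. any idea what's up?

My best bet is that it's real, and many beads on the straight stretches aren't synapses. In cat V1 superficial pyramids, nearly every bead in a terminal cluster is synaptic, but many on the linking stretches hold mitochondria and no vesicles, so they'd lack VGLUT1. Other species and areas may differ. Good neighbouring puncta at the same depth, and no change with more antibody, argue strongly against a staining problem.

Compare bead sizes in your existing stacks. Regular strings of pearls, especially with beaded dendrites, would suggest filling damage, while faint signal in the smallest beads would suggest boutons falling below threshold. Then stain for Bassoon and Homer1. Negative beads lacking both are probably nonsynaptic swellings around mitochondria or travelling cargo, though serial EM would settle it.

For now, count the two compartments separately and report VGLUT1-positive beads as putative boutons. Where you only have raw counts, multiply by your own fractions, about 0.9 in clusters and 0.5 between them. Raw bead counts could overestimate the straight stretches about twofold, so your control has earned its keep.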